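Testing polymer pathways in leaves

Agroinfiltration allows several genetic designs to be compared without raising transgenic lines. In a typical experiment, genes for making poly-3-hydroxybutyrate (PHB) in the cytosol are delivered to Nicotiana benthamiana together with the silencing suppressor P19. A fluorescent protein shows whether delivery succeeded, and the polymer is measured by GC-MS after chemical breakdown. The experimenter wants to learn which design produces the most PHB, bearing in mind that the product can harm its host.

Most people would first harvest at days 3–5, when fluorescence peaks and the leaves still look healthy. Yet polymer accumulates slowly while expression fades, so at that stage even good designs can give no detectable PHB.

Plan instead for two infiltrations and a late harvest. On day 0, mix pathway and P19 strains equally at matched density and infiltrate marked areas, allowing about ten biological replicates per design and including pathway-free controls. On day 5, re-infiltrate all those areas with identical mixtures from fresh cultures. On day 13, note any damage and freeze about 100 mg of weighed tissue per sample. Measure PHB with an internal standard and a pure polymer calibration. Rank the designs only once a reference construct exceeds both the controls and the quantification limit. The enzymes may by then be undetectable on an immunoblot, even in productive leaves.

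This schedule is workable but is not a proven optimum. Keep both the repeat infiltration and the wait unless a pilot supports dropping either. Plastid-targeted pathways and other products may behave differently.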